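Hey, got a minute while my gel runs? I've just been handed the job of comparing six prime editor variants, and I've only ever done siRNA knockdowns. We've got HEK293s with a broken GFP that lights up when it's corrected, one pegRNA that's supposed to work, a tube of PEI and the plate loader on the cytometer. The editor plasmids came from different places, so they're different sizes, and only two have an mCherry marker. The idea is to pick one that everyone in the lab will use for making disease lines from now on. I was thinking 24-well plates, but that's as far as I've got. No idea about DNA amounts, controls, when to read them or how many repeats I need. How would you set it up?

Your 24-well plates are fine. I'd screen all six on the reporter, then test the best two or three at real loci, since one pegRNA can't tell you what's best for the whole lab. First sequence the plasmids, note their promoters, and prep them all the same way, ideally endotoxin-free.

Seed about 100,000 cells per well to be 60 to 70% confluent the next day. Use 375 ng of the largest editor and equimolar amounts of the others, plus 125 ng pegRNA plasmid and 50 ng of a BFP or iRFP plasmid. Top up to 550 ng with empty vector. Mix with about 1.65 µg PEI in 50 µL Opti-MEM, wait 15 minutes and add dropwise. Put everything except the editor and filler in one master mix to keep wells comparable.

Read at 72 hours, gating on live single cells, then your added marker, and scoring percent GFP-positive in at least 10,000 transfected cells. Ignore mCherry for gating, since only two have it. Include untransfected cells, pegRNA alone, each editor with a non-targeting pegRNA, and single-colour controls, including working GFP. Strain the cells and use the loader's mixing step, because 293s clump and settle.

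Compare editors only on matching days. With PEI, the edited fraction can fall after 72 hours even though the edit is permanent, probably because the most heavily transfected cells die or lag. To check lasting yield, passage the finalists and reread every three days until stable. The marker fades, so use percent GFP among all live cells throughout that time course. If the loss is large, try a gentler reagent.

Run duplicate wells on three separate days, with all six editors each time, and count each day as one replicate. Pilot one editor first at PEI to DNA mass ratios of 2:1, 3:1 and 4:1, aiming for over 50% transfection with healthy cells. If the editors all score alike, repeat with a quarter of the editor DNA to get out of saturation.

Test the finalists on three or four disease edits in the cells people will actually use, measuring correct edits and indels by amplicon sequencing. HEK293 lines, especially 293T, can have weak mismatch repair, so rankings may change in iPSCs. If two tie, take the one with fewer indels or easier delivery.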